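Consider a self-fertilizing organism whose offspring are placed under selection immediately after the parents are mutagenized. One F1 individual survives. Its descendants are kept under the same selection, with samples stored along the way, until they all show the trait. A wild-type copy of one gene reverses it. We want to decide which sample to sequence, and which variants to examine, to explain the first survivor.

New mutations reach the F1 heterozygous, so survival can reflect two recessive losses of function acting together. Selection may then fix one that suffices when homozygous. Suppose its partner's homozygotes cannot reproduce. After n selfings, heterozygotes and noncarriers stand in the ratio 2 : (2^n − 1), making the carrier fraction 2/(2^n + 1), although selection and linkage can delay this decline. The partner thus vanishes without ever becoming fixed. Therefore, despite true breeding and rescue, sequence the earliest sample and keep heterozygous calls. Evidence is limited, so compare rebuilt single and double heterozygotes.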